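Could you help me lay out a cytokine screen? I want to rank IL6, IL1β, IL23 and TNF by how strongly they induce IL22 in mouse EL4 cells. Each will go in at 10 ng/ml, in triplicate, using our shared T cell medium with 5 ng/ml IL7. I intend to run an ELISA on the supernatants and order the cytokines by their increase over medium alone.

Run the panel in two media, one with IL7 and one without. In EL4 cells, 5 ng/ml IL7 raises the IL22 response to your dose of IL6 while inducing none by itself. Your medium control would look clean, and IL6 would be credited with secretion that needs both cytokines, which could change its rank. EL4 cells grow without IL7, so omitting it is practical.

1. Wash the cells and divide them between the two media.
2. In each medium, set up vehicle, the four candidates and a positive control of 50 ng/ml IL6.
3. Count viable cells and collect supernatants at 24 and 48 hours, reading IL22 against a standard curve.
4. Divide IL22 by the viable count, then subtract the vehicle value from the matching medium.
5. Compare each candidate's effect between media. This also tests whether IL7 affects the other three, which you cannot infer from IL6.

Confirm that the IL7-free cells stay healthy and respond to the positive control. Then take your main ranking from that arm, and present the ranking with IL7 separately.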